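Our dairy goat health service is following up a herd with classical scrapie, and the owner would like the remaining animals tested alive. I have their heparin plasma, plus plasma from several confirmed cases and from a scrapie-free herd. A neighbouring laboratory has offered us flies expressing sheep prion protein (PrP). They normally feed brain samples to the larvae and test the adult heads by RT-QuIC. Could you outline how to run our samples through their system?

Use their flies, but change the endpoint to climbing and survival. Infected plasma can impair PrP flies and shorten their lives while their heads remain RT-QuIC negative, so success with brain does not validate that test for you. Evidence comes from one collaboration and few deer and sheep donors, so establish first that the approach works for goats.

1. Obtain non-PrP flies carrying the same driver, and test everything in both lines. This separates PrP-dependent harm from general plasma toxicity.
2. Include buffer, scrapie-free plasma and plasma from a confirmed case in every run. Match anticoagulant and storage. Plasma spiked with brain would only show that you can detect brain prions.
3. Put 250 microlitres of plasma, diluted 1:100 in buffered saline, onto food containing third-instar larvae. Keep the emerging adults on clean food at 25 °C.
4. For each sample and line, form three groups of 15 mated females of equal age. As they age, repeatedly tap them down and count the flies in fixed top and bottom zones after a set delay. With N flies altogether, the index is (N + top − bottom)/(2N). Regress it on age separately for each vial.
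5. Note deaths three times a week, and use a log-rank test against the scrapie-free plasma group.
6. Use several known positive and negative goats to choose a minimum slope difference and follow-up period. Then test that fixed rule on different, blinded samples.
7. Classify a goat as presumptively positive when its plasma meets the rule, with significantly faster decline than control plasma in PrP flies and no such difference in the other line. Earlier deaths add weight, and negative fly RT-QuIC subtracts none. If neither line is affected, report not detected. Rerun after failed controls, conflicting climbing and survival, or harm to both lines.
8. For corroboration, give fresh PrP larvae head homogenate from exposed flies aged 40 days. Transfer of the defect from PrP flies, but not from non-PrP flies, argues against leftover inoculum.

Confirm positives with an established test on the goat's own tissue, and tell the owner that an undetected result does not clear an animal.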